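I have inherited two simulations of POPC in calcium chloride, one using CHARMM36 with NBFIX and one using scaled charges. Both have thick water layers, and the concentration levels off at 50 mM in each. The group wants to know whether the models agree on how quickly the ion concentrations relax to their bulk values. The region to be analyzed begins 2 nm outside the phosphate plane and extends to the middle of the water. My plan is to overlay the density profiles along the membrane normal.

The window starts 2 nm beyond the phosphates, so it contains essentially no lipid oxygens for calcium to touch. This is a question about the diffuse layer.

I would distrust an overlay if I were comparing binding. Among the headgroups, a hydrated ion and a coordinated ion can share a depth, and NBFIX can remove many contacts while barely changing the curve. That job would require counting ions within about 0.325 nm of phosphate or carbonyl oxygens. Out in my window, the ions are all hydrated, so there are no two populations to confuse. Concentration against distance is exactly what was requested.

I will go ahead with the profiles. I will center each equilibrated frame on the bilayer, bin calcium and chloride along the normal, divide by slab volume, and average the two sides. After dividing each curve by its plateau value, I will overlay the models and compare how their tails decay, using time blocks for uncertainty. If they match within error, I will report agreement on the diffuse layer.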